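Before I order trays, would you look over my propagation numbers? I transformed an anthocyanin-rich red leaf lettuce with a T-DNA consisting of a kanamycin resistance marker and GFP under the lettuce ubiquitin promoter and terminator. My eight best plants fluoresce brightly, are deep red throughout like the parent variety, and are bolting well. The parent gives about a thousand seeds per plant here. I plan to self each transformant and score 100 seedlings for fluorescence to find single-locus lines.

Your plan is reasonable, so self them and order trays for 800 seedlings plus controls.

Deep red color is a fertility warning when it comes from strong RUBY expression. Lettuce making betalain from this promoter can grow well yet set only about 0–50 selfed seeds, apparently through male sterility, and then needs wild-type pollen or a weaker cassette. Your construct expresses GFP, and the red is the variety's own anthocyanin. The RUBY problem does not show that the promoter harms fertility with other genes, so you have no reason to arrange rescue crosses or rebuild.

Bag each flowering stalk, collect ripe heads about two weeks after they open, and keep the lines separate. Check that the seed is filled, as you would for any tissue culture regenerant.

With k unlinked insertions, the expected fluorescent fraction is 1 − (1/4)^k. That means about 75 of 100 seedlings for one locus and 94 for two. Use parental seedlings to judge background fluorescence, then identify homozygotes in the single-locus lines by testing the following generation.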